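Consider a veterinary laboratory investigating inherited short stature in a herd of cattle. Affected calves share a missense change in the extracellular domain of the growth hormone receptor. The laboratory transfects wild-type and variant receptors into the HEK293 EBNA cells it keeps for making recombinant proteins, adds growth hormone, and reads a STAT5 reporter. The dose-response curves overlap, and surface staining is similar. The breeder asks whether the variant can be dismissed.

Both reassuring measurements come from a protein-production line. Such cells can give a defective receptor normal signalling and surface expression, possibly by folding it unusually well. Evidence for this is sparse, so check directly. Repeat both measurements in liver-derived cells, where this receptor normally acts, and in an unrelated non-production line. Within each host, correct for transfection efficiency and calculate activity as (variant − empty vector)/(wild type − empty vector), setting cutoffs from benign and damaging controls. Call the variant functionally normal only if it passes in both. Failure in both means damaging, whatever the first curves showed.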